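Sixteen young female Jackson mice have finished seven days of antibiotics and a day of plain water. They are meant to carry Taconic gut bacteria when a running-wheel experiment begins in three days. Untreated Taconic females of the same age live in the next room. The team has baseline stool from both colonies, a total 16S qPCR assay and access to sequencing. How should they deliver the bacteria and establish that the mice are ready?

Measured load equals native bacteria plus donor bacteria. Native survivors alone can restore that sum within days, so only composition demonstrates engraftment. Sequence for donor variants gained and native variants lost.

Composition depends on delivery. Gavage needs about a week to make recipients donor-like, whereas co-housing needs about a day, possibly because mice continually eat fresh faeces. Therefore, cage each recipient with one Taconic female and sample on days one and three.

Composition also depends on which colony receives which. Gavage can fail when reversed, so pilot each direction without assuming co-housing will rescue it.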